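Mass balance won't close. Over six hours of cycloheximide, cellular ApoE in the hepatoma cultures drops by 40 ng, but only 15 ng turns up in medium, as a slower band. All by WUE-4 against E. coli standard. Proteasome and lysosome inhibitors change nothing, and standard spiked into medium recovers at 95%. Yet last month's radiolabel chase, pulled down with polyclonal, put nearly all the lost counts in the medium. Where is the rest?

Most likely it's in the medium. WUE-4 under-reads sialylated ApoE even after SDS-PAGE, and the slower band suggests your secreted ApoE is more sialylated than the cellular pool. The spike only shows that the unglycosylated bacterial form is recovered, whereas the chase supports near-complete secretion.

Treat medium and Triton lysate (SDS can inactivate the enzyme) with broad-specificity sialidase for an hour at 37°C. O-glycosidase is optional. Run alongside mock digests and standard, keeping signals in the linear range, then probe with both WUE-4 and the polyclonal. Recalculate both amounts from the digested lanes. If the balance closes, you have your answer. Digest routinely, since no fixed factor corrects this, or use the polyclonal if digestion leaves its signal unchanged.

If a gap remains, sialic acid may have survived digestion, so check that the band shifted and more enzyme adds no signal, then measure by isotope-dilution mass spectrometry with an unmodified peptide. If that also gives 15 ng, repeat the chase with cycloheximide, since it may itself alter ApoE's fate.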